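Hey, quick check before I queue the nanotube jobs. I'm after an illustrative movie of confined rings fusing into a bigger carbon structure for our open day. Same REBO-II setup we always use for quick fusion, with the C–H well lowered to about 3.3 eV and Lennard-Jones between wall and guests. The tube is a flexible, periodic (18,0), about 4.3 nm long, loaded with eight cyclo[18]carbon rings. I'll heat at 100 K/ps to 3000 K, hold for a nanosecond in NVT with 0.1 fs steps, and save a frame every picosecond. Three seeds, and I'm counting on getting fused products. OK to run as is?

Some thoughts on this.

My starting expectation is that strained, unsaturated carbon rings confined at 3000 K will fuse readily. What could leave me with a movie of eight rings just rattling around?

The first thing I notice is that the lowered C–H well does nothing here. It speeds up hydrocarbon fusion by helping hydrogen leave, and neither cyclo[18]carbon nor a periodic tube contains any. That would matter if these guests needed activating, but every guest atom is already only two-coordinate and can accept a third neighbor without losing anything.

Could the rings fail to meet? An (18,0) tube is about 1.4 nm across and each ring is about 0.74 nm across, so the fit is snug once I allow for the wall spacing. With roughly 0.54 nm of length per ring, tilting and buckling should bring neighbors into constant contact. REBO-II's short cutoff can exaggerate barriers to bond formation, which is the most credible route to a dull movie. Still, thermal energy is about 0.26 eV, so even barriers of 1 to 2 eV should be crossed within a nanosecond among 144 crowded atoms. It seems more likely to limit how neatly the product anneals than whether it forms.

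The host should survive, since a pristine periodic tube has no reactive edges, and a purely Lennard-Jones coupling prevents guests from bonding to it. The 0.1 fs step is conservative, the roughly 30 ps ramp matters little beside the hold, and a thousand frames will make a decent movie, even if the first links form early.

I'm fairly confident you'll get fused products across three seeds, probably irregular cages or partly tubular networks with some chains attached. That suits an open day illustration, so yes, queue it as is.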